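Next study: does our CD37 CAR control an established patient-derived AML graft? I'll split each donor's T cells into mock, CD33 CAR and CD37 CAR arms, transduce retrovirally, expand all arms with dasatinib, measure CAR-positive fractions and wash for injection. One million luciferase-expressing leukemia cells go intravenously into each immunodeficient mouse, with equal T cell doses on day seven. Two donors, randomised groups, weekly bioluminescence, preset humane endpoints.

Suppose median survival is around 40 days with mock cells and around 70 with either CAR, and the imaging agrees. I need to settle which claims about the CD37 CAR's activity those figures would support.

Let's imagine that we conclude the CD37 CAR works, every control looks fine, and we later prove wrong. Which step could have fooled us? Dasatinib is shared by all arms, so no comparison reveals its effect. It inhibits LCK and could alter expansion or differentiation, perhaps leaving our comparators weak. But its inhibition reverses within roughly hours to a day of washout, and we are measuring survival over weeks. To manufacture a 30-day gap, it would have to durably disable mock cells that would otherwise control the leukemia, while sparing CAR cells from the same donor. That is very unlikely, and the CD33 arm shows that cells grown this way can function. It may benefit one CAR more than the other, so our comparison applies to these products as manufactured.

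Next we step back to the syringe. Equal T cell doses need not contain equal numbers of CAR-positive cells. A roughly twofold imbalance could hide a potency difference between the CARs, but we measure those fractions, and no such imbalance would undo the benefit over mock.

Could the killing be unrelated to CD37? Donor T cells can be alloreactive, but the donor-matched mock cells share that repertoire. Antigen-independent activity from CAR expression remains formally possible, although it is a poor explanation for an extra month of survival with lower tumour signal.

We can therefore claim that the CD37 CAR has antileukemic activity in vivo against this seven-day graft, reducing burden relative to mock and extending median survival by about 30 days, or 75%. Pretreatment images would document that the graft was established. If the CAR-positive fractions are similar, we can also say that its benefit resembled that of the CD33 CAR at this dose. Those figures would not establish formal equivalence, cure, better safety or efficacy across AML patients.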